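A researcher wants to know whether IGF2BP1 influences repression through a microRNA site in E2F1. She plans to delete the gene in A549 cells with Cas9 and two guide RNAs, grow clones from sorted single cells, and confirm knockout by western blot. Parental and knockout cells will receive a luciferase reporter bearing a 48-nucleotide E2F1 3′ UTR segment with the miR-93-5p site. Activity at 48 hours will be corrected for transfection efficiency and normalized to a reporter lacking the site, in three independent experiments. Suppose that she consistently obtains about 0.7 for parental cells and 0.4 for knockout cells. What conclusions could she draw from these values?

I picture a reporter message leaving the nucleus and meeting Argonaute loaded with miR-93-5p or a relative sharing its seed. Over 48 hours, successive messages are translated, silenced and degraded, and luciferase records the balance. The site-free reporter lives through the same transfection and cell conditions, so general differences in expression largely cancel. The site costs about 30% of output in parental cells and 60% in knockouts.

My main hesitation is the knockout cell's history. It was cut by Cas9, sorted alone and expanded for weeks. It still lacks IGF2BP1 when measured, but it could carry an off-target edit or have settled at a different microRNA level. How much would that take? Repression rises from about 1.4-fold to 2.5-fold, which in a rough model of added decay requires around three times the activity at this site. Ordinary clonal differences in growth or uptake would not do that after normalization. One unusual clone might, but independent clones are unlikely to share the same accident, and the direction fits an RNA-binding protein protecting its target.

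I would conclude that the site is repressive in both backgrounds and that repression is stronger without IGF2BP1, most likely because IGF2BP1 normally dampens it. Restoring IGF2BP1 should move the value back towards 0.7 and would secure that attribution, particularly if only one clone was assayed. The values alone do not distinguish direct shielding of the site from an indirect effect on microRNA activity, or show how much endogenous E2F1 changes.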